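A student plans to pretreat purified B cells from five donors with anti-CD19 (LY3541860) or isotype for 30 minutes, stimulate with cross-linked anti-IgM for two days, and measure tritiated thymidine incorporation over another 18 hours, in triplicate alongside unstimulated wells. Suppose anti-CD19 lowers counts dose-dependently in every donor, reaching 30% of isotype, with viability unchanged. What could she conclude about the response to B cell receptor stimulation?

The main thing to weigh is that thymidine counts measure label incorporated into DNA, which is one step removed from cell division. Counts could fall if the treatment blocked thymidine transport or phosphorylation, or diluted the label with unlabelled thymidine. To explain your result, though, such an effect would have to cut labelling per replicating cell about threefold, in a dose-dependent way and in all five donors, while leaving replication intact. An antibody against CD19 has no evident direct route to that, and the isotype controls for adding antibody protein. CD19 is, however, a coreceptor that regulates B cell receptor signalling, so reduced entry into S phase is much the likelier explanation.

Fewer surviving cells would also lower counts, but a 70% drop would need substantial death, which should show in the viability measurement. Purified B cells also offer few effector cells for antibody-mediated killing. Timing is a smaller question: the pulse covers about 48 to 66 hours, a suitable window for anti-IgM-driven DNA synthesis. A delayed response could contribute to the reduction, but that would still be inhibition over the period tested.

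Provided the isotype wells show clear stimulation above the unstimulated wells, she can conclude that LY3541860 dose-dependently inhibits B cell receptor-induced proliferation of primary B cells, measured as DNA synthesis, by about 70% at the most effective dose tested, without detectable loss of viability. That supports functional inhibition of the cells rather than killing. The experiment does not identify the signalling step affected or show whether other stimuli are inhibited too. Dye dilution could tell her whether fewer cells divide or each divides less often, but she does not need it to draw this conclusion.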